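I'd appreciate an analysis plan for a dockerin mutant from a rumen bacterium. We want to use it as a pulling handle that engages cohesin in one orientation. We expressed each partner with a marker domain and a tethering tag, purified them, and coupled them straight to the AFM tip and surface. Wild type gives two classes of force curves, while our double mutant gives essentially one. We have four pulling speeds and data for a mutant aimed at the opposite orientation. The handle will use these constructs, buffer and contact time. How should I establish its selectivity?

You can estimate it directly from these curves. A vanished population needs a separate check when it was measured on dye-labeled protein that will later be used unlabeled, since a dye can destabilize one orientation and exaggerate a mutation's effect. Your proteins went straight from purification to the instrument without dyes, and you will use them the same way. The ordinary analysis applies.

1. Keep only curves showing a single tether and unfolding of the marker domain on each partner. Apply identical criteria to all variants.

2. Define the two classes on wild type using whole traces, including contour-length increments and intermediate steps. Final rupture force alone can misassign a strong complex that breaks at low force after a stabilizing domain unfolds.

3. Classify both mutants by those same rules. For each variant and speed, divide the number of curves in the targeted class by the number accepted to obtain f, and attach a binomial confidence interval.

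4. Check that f stays constant across the four speeds, within uncertainty, before pooling. Rupture forces can change with speed, but a drift in the fractions is a reason to revisit your filtering and assignments.

5. Confirm that the opposing mutant shifts the balance the other way. This supports identifying the classes as orientations.

6. Calculate the odds f/(1−f), and divide the mutant's odds by the wild type's to express the mutation's effect. If no targeted curves appear among N independent accepted events, give an approximate 95% upper limit of 3/N for f.

7. Report the fraction with the buffer and contact time. Brief contacts may not reflect equilibrium, but they match how your handle will operate.

If the upper confidence limit on the unwanted orientation is low enough for your experiments, go ahead and use the mutant.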